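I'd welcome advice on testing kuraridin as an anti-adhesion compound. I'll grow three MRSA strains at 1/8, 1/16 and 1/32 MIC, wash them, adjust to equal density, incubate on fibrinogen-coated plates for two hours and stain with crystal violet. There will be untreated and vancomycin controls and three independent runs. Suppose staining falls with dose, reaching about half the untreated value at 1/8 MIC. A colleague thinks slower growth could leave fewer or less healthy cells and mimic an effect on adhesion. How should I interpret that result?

I start with what this assay needs. Crystal violet reports attached biomass, so it measures adhesion when each well receives a similar number of intact cells and little growth occurs on the plate. Slower growth is a serious confounder in an overnight biofilm assay with drug present throughout. Here, though, the cells are washed, brought to equal density and given only two hours to bind, so a lower culture yield is corrected before the measurement begins.

Could equal density conceal unhealthy cells? Fibrinogen binding depends mainly on adhesins already anchored in the wall, such as ClfA, and does not require active growth. To halve the signal through cell damage, I would need extensive lysis or a large error in cell number, which is unlikely at 1/8 MIC and below. If binding takes place in buffer, growth on the plate is negligible. Even in broth, the treated cells would need to fall about one full doubling behind within two hours, after the compound had been washed away.

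I also wonder about growth phase, since adhesin levels change as cultures age. That would matter if treatment delayed the cultures enough to put them in a different phase at harvest, but such low doses usually cause only small delays. Recording the harvest densities would show this, and the vancomycin arm gives a useful comparison for mild antibiotic stress.

I would therefore read the result as a real, dose-dependent reduction in fibrinogen adhesion after growth in kuraridin, reaching about 50% at 1/8 MIC. Your colleague's explanation is largely dealt with by the design, and viable counts on the adjusted suspensions would document that. The result does not identify the mechanism, since reduced sortase anchoring and reduced adhesin expression could both produce it.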